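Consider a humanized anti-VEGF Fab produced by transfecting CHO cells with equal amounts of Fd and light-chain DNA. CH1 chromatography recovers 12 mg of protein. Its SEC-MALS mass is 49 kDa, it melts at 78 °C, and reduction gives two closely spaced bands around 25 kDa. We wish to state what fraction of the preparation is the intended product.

Start with what the cell secretes. BiP ordinarily holds Fd back until light chain arrives, but certain Fd sequences self-associate and exit as stable, disulfide-linked dimers. The resin therefore collects A moles of Fab and D moles of Fd–Fd.

Both species weigh about 50 kDa, reduce to similarly sized chains and melt alike. Those observations barely change with D, so they cannot determine it.

Chain composition does change. Each Fab contributes one Fd and one light chain, whereas each homodimer contributes two Fd chains. The molar Fd:light ratio is thus

R = (A + 2D)/A.

Rearranging gives D/A = (R−1)/2, and hence

D/(A + D) = (R−1)/(R+1).

The Fab fraction is the remainder, 2/(R+1). At R = 3, both bands would still be visible, yet only half the molecules would be Fab.

The derivation assumes just two species. Establish that first by non-reduced intact LC-MS, checking Fd–light, Fd–Fd and light–light masses, corrected for modifications and the loss of 2 Da per disulfide. Then resolve the reduced chains and obtain R from calibrated molar responses.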